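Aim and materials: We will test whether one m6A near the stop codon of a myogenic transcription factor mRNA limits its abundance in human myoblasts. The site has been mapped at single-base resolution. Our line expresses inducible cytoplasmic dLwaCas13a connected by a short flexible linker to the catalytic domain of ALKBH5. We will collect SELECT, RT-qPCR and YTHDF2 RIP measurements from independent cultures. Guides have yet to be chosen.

Every candidate spacer will cover the methylated adenosine. We will use reverse complements of three unique 28-nt windows: −14 to +13, −19 to +8 and −9 to +18, with the site at 0. Although ALKBH5 favours single-stranded substrates, this fusion can be ineffective from just 3 nt away, so we will not adopt spacing from other Cas13 editors. Because support for that limit is sparse, one flanking guide will be included as a probable negative.

Demethylation will be assessed by SELECT about 24 hours after induction. Relative product will be 2^(−ΔΔCt), referenced to an unmethylated position on the transcript and to uninduced cultures. The guide yielding the most product, and hence the least methylation, will go forward. We anticipate partial removal and will measure close neighbours individually.

Abundance will be interpreted only once editing is confirmed. Comparators will be a non-targeting guide and the selected guide with inactive H204A. Since the guide occupies the reader's site, only input-normalised RIP loss exceeding that with H204A will be ascribed to demethylation.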